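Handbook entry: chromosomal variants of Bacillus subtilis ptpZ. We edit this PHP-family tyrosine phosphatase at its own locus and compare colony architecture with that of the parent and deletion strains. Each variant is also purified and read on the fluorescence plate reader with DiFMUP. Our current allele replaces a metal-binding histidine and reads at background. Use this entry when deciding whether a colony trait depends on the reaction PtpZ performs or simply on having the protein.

1. Add an alanine substitution of the motif III catalytic arginine. It is the better candidate for an inactive enzyme, because a histidine variant can fail on small substrates yet still dephosphorylate its partner kinase.

2. Incubate each variant with autophosphorylated PtkA, since activity on this partner decides what the colonies mean. Start with 5 µg of each protein in 50 µl, at pH 8 with 1 mM manganese chloride, for two hours at 37°C. Include wild-type, EDTA, and no-enzyme controls.

3. Blot for phosphotyrosine and total PtkA to correct for loading. Divide their ratio by the no-enzyme ratio. Accept only variants that stay near one while wild type removes the signal.

4. Check folding, cellular abundance, and PtkA phosphorylation, because an unstable variant mimics a deletion.

5. Score colonies carrying an accepted allele. Resemblance to the deletion suggests that catalysis is needed. Normal colonies with hyperphosphorylated PtkA support a noncatalytic role.

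Evidence for this substrate mismatch is narrow, so let step 2 settle it for each allele.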